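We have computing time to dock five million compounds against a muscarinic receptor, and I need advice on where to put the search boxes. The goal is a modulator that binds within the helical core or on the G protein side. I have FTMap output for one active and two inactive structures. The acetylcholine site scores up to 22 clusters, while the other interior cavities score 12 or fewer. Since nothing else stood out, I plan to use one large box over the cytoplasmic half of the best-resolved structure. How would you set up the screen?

Choose pockets and conformations first, because a huge box on the wrong structure could waste the whole allocation. Your cavities only look unpromising against the soluble-protein standard of 16 clusters. Interior GPCR sites can bind potent modulators with as few as 7, probably in part because other sites compete for probes.

Reduce all three structures to their seven-helix domains, repair side chains, and map them with FTMap and FTSite. Retain any cavity that either program ranks in its top three in any structure. Before dropping one, sum hot spots within about 5 Å in that cavity and rerank, although this step has little validation. Overlay bound ligands and lipids, and set their sites aside.

Center a box on each remaining pocket, in the conformation where it ranks best. Let counts guide the order of work without imposing a minimum.

Before launching, check that a related receptor's known modulator site is recovered within 5 Å, and allow lower ranks if it is missed. Passing does not guarantee potent binders, so assay a pilot batch before buying widely.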